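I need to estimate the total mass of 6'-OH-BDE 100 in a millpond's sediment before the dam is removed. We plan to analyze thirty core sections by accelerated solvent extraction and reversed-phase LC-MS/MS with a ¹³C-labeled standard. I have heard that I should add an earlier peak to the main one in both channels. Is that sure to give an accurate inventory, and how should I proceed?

No. Summing is workable and is the default you should use, but it has not been proven more accurate than integrating the parent alone. Even with it, expect relative recovery of about half, which matters greatly for an absolute inventory.

In this analysis, native and labeled compound each produce a second peak shortly before the parent, and your extraction method enhances it. The basis is day-to-day experience at one laboratory, with no side-by-side extraction trial. Ignoring the peak drops signal tied to both forms. Including it assumes similar detector responses, and could bias results if it represents an isomer already in the standards instead of rearranged parent.

Here is how to proceed.

1. Add label to each weighed section before extraction, and acquire both quantification and confirmation transitions.
2. Find the two peaks in that injection's labeled channel, since matrix can displace them, and apply those windows to the native channel.
3. Divide the two-peak native area by the two-peak labeled area. Convert this to dry-weight concentration with standards integrated in the same manner.
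4. Flag sections with only the earlier native peak as tentative, because an unrelated environmental isomer can look identical there.
5. Carry blank sediment spiked with known native and labeled amounts through extraction. Relative recovery is the native amount calculated divided by the amount added. A value near half is the expected outcome, so continue with the sums. Should they perform poorly beyond that, calculate the spikes' recovery both summed and parent-only, each with matching calibration, and adopt whichever is nearer 100%.
6. Multiply each concentration by the dry mass of pond sediment that section represents, and add the products.

Submit the inventory from summed areas, with the tentative sections' contribution listed separately and the measured recovery stated directly beside the total.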